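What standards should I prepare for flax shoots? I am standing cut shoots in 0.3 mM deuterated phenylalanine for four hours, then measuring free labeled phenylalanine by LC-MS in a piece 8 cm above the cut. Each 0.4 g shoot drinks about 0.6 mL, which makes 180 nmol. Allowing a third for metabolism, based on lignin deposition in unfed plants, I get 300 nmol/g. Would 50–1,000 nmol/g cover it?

That curve could leave every upper sample below your lowest standard. Volume times concentration gives only a ceiling on the label present. The solution passes the lignifying base first, and that tissue can apparently capture and consume much of the phenylalanine. Feeding also seems to speed lignification, so an allowance taken from unfed plants is probably too small.

In Arabidopsis, expect free label above the first 2 cm to be roughly 20–30 times lower than at the base, even with brisk uptake and uniform native pools. A budget like yours can be a hundredfold too high. The mechanism is inferred and flax may differ, so run a pilot.

Feed a few shoots, cut consecutive 2 cm pieces, rinse them, and measure labeled and unlabeled phenylalanine in each. Provisionally center the upper standards on the basal labeled concentration divided by 20. If the base holds 60 nmol/g, center on 3 and span about 0.2–100, then adjust against an upper extract. Make sure the curve also covers the unlabeled pool.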